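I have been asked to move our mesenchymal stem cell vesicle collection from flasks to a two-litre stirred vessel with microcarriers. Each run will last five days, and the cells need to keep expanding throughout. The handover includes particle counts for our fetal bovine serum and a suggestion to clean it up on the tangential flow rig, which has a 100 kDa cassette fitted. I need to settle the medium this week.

I should treat the serum with polyethylene glycol (PEG) and skip the cassette. Pumping serum across a 100 kDa membrane poses the same problem as spinning it through one: most protein stays behind, along with much of the growth factor activity. I could have a vessel full of living cells that barely divide, even with 10% serum. Precipitation ought to give comparable cleanliness with around fourfold more protein.

Two litres at 5% requires 100 mL of treated serum. To allow for losses, I will combine 120 mL serum with 30 mL sterile 50% w/v PEG 6000, chill it overnight at 4°C, spin for 30 minutes at 1,500 × g, and sterile-filter the supernatant.

The evidence is slim, and I cannot assume it covers microcarriers. I will first run five-day growth curves in small spinners against 4% untreated serum, which matches the dilution. A spinner with carriers but no cells will supply my particle background. Up to 0.5% PEG carries over, with unknown effects on the vesicles, so our activity assays need both that blank and a PEG-only control.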